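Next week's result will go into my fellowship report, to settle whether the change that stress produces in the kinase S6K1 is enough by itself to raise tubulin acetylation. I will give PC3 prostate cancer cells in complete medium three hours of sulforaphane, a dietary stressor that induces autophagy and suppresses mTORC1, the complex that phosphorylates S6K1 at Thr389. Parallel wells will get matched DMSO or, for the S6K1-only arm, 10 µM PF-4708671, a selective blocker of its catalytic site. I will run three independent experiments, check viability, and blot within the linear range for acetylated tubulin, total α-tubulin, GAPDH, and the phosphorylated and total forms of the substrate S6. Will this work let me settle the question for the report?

What change does stress actually produce in S6K1? With mTORC1 suppressed, the kinase loses its Thr389 phosphate. That lowers its activity, but it also alters its conformation and binding partners. Dephosphorylated S6K1 associates with the eIF3 complex, for example. Either the lost activity or the dephosphorylated protein itself could therefore influence tubulin acetylation.

Does PF-4708671 reproduce both? It blocks catalysis, but mTORC1 stays active in complete medium, and this compound actually increases Thr389 phosphorylation. The sulforaphane wells should contain inactive, dephosphorylated S6K1, while the inhibitor wells contain blocked, heavily phosphorylated S6K1. Phospho-S6 would fall in both, so the planned blots would make these different states look equivalent. If acetylation stayed flat with the inhibitor, the report could wrongly call the stress-induced change insufficient without ever having reproduced it. A rise would be more informative, suggesting that lost activity is enough.

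Could the related kinase S6K2 obscure whether the drug worked? It also phosphorylates S6, so some signal may remain, but a clear drop against DMSO would still indicate inhibition. And is three hours long enough? Acetylation modifies existing tubulin without needing new protein, and the sulforaphane arm will show whether that window allows a response. Neither point worries me.

Would rapamycin be a better mimic? It would cause Thr389 dephosphorylation, but it also affects other mTORC1 targets, so I could not credit S6K1 alone. Isolating that change means altering the protein itself.

I am confident that this design cannot be relied on to settle sufficiency, because it risks a misleading negative, though I cannot predict which way the blot will go. Run it next week as a test of catalytic inhibition only, adding phospho-Thr389 and total S6K1 blots to show how the arms differ. Reserve the broader claim until you have replaced endogenous S6K1 with the non-phosphorylatable T389A form and compared it with a matched wild-type rescue in unstressed cells.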